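A hasty reader of yeast Cas9 results would pick the two strongest guides to expand a repeated gene. Each guide directs a DNA nick at one end of the repeats, prompting extra copies. Yet a strong guide can do better with a moderate partner, possibly because breaks at both ends at once frustrate repair.

Similar haste would favour overnight lysis of dried blood spots, since human DNA recovery improves. Scarce malaria parasite DNA, the actual target, can meanwhile vanish from the assay for reasons that remain unknown. What links the cases is a curve that rises and then falls, so success at moderate strength is no guide to the extreme.

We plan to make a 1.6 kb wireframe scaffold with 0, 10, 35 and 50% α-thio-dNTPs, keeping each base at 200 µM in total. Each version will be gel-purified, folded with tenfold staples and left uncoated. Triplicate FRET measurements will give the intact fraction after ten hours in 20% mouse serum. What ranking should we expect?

Predicting a steady climb would repeat that extrapolation. Thio share is our equivalent of nicking strength or lysis time. Scaffold yield, like the human DNA, can look acceptable while the thing we need is lost, because heavy substitution spoils folding before it stops PCR. Weaker base pairing is a possible explanation.

Expect about a quarter intact without modification, little more at 10%, and about two-fifths at 35%, where unfolded scaffold already appears. The 50% particles will fold poorly and degrade readily. This series would make the protection look feeble, because it skips the peak at about 15–20%, where survival roughly doubles.

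1. Replace the 50% batch with 15% and 20% batches.
2. For 20%, use 40 µM α-thio and 160 µM normal nucleotide for each base.
3. Keep staples at tenfold, since more won't visibly improve folding.
4. Compare folding with the unmodified control by microscopy, and test all batches in one serum lot.
5. Choose by folding and survival, with 20% as the default and about half expected intact.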